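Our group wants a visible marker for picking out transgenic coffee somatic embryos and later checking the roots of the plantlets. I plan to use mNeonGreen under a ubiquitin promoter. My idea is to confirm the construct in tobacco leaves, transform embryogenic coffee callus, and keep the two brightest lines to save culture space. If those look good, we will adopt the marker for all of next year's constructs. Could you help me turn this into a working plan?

The main change is to keep more lines and approve the marker only after they form embryos. Reporters that look alike in callus can separate later. In YZ1 cotton carrying pK7WG2.0 with the doubled 35S promoter, G3GFP, sfGFP and Clover all give strong callus, and all look good in tobacco, but G3GFP is pale in four-month embryos while the others stay bright. Your species, promoter and protein differ, so make the comparison in coffee.

1. Build an sfGFP or Clover reference with the same backbone and ubiquitin promoter, and prepare an empty-vector control. Their performance in cotton makes them sensible starting references.

2. Use tobacco simply to confirm that each reporter construct makes a fluorescent product.

3. Establish about ten independent fluorescent coffee lines per reporter. With only two, a poor result could easily be due to silencing in those lines rather than to the protein.

4. Image every callus line. Fix the illumination, exposure and gain at values that saturate nothing, and subtract the empty-vector background.

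5. Repeat with those settings when embryos form, comparing embryos of the same developmental stage and subtracting the signal from empty-vector embryos. Follow coffee's own timetable.

6. At each stage, divide each mNeonGreen line's corrected brightness by the mean corrected brightness of the reference lines.

Then act on the pattern. If both reporters fade throughout, sort out expression and imaging before judging either. If the ratio falls from callus to embryo in nearly all lines, move to the reference reporter. That result tells you which marker to use, though it does not identify a mechanism. If only some lines fade, continue with the bright ones. If mNeonGreen embryos stay bright, confirm the signal in plantlet roots and then adopt it for next year's constructs.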